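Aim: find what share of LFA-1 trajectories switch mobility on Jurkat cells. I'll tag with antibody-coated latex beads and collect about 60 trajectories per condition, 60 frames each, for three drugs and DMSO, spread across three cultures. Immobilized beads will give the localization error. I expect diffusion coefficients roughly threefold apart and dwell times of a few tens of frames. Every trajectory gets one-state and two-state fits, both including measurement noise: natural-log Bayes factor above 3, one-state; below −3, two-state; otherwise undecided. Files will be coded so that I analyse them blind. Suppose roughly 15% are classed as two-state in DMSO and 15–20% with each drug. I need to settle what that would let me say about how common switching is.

Sixty frames is very short for this test. With dwell times of a few tens of frames, a track will typically contain only one or two switches, and some will contain none.

Take a favourable case: 30 two-dimensional steps in each state, a threefold difference and no localization error. The expected log-likelihood gain over one state is about 60 ln 2 − 30 ln 3, or 8.6. Paying for the extra parameters and unknown switch time costs roughly 4–6, depending on priors, which leaves even this track near the threshold, with scatter of several units. Unequal occupancy, shorter visits and measurement noise all weaken the evidence. Many, probably most, switching trajectories will therefore be undecided. Blinding and measuring the localization error cannot supply the missing information.

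So 15% is the share in which switching was detected. It could arise from a switching minority or from nearly every molecule switching. Nor does 15–20% show that the drugs do nothing: that is 9–12 tracks out of 60, each proportion uncertain by roughly ten percentage points.

Before collecting, simulate one-state and two-state tracks with the expected parameters and measured noise, and run them through the classifier to get detection and false-positive rates. Use that to choose a longer recording, probably many hundreds of frames at the same interval, and report all three categories. As planned, I could say that some trajectories switch, but not how common switching is.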